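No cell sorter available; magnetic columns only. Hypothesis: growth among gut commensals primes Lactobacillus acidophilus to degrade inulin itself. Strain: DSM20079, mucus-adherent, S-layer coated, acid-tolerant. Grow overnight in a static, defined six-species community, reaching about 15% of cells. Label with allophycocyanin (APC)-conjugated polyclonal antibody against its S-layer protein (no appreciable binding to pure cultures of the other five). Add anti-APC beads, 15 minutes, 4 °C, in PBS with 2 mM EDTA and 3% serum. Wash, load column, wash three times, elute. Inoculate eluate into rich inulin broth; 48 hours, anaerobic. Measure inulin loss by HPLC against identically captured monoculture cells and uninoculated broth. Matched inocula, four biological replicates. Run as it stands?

Your comparison needs the two eluates to differ only in the history of their L. acidophilus. Cold, EDTA and antibody coating could affect the cells, but both arms receive them, and uninoculated broth covers spontaneous inulin loss. The pure-culture tests also make direct capture of the other five species unlikely.

Those tests cannot tell you what is attached to L. acidophilus after a night in a static community, though. An adherent, S-layer-coated strain may well coaggregate with its neighbours, and a column retains a whole clump if some of its cells carry beads. Washing removes most free cells, and EDTA loosens cation-dependent contacts, but neither reliably separates bacteria held together by surface proteins or polysaccharide. Only the community eluate can carry these passengers, so identical capture of the monoculture does not control for them.

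Would a little carryover matter? A contaminant at 0.1% needs only ten doublings to equal the entire starting inoculum, which is easily possible in 48 hours of rich anaerobic broth. If it uses inulin well, it has a large food supply, and acidification by L. acidophilus may come too late to stop it. Nothing you describe excludes such a degrader among five gut commensals. You could therefore see extra inulin loss in all four replicates, with matched inocula, without any change in L. acidophilus. HPLC would not reveal which organism was responsible.

A second column would retain the same clumps, while colony purification would add many generations and could erase the priming. It is more practical to keep the cells separate from the start. That restricts the test to priming by diffusible factors, so a negative result would leave contact-dependent priming open, but a positive result could be attributed to your strain.

I would not run it as it stands. Grow L. acidophilus in a sealed compartment behind a 0.2 µm membrane, with the community on the other side, and compare it with the same arrangement facing a monoculture. Skip the columns, wash the cells, match the inocula and run your inulin assay. Check the 48-hour cultures with species-specific qPCR for the other five, since even a small leak could grow into a false positive.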